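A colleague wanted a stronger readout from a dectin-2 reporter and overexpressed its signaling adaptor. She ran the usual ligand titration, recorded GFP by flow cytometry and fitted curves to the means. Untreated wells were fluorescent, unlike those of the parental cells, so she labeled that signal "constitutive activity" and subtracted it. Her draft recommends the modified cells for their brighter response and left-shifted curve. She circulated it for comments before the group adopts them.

The label "constitutive" is the main weakness. Adding no ligand does not make a well free of ligand, since cells are coated in glycans that dectin-2 can bind weakly. With abundant adaptor, that binding is the likeliest source of the fluorescence.

She should maintain cultures for two days with 25 mM mannose as competitor, 25 mM galactose as control, or neither, allowing stored GFP to decay. She should then measure them after 16 hours of mock treatment. Dimming by mannose alone supports self-recognition, as long as an unrelated pathway such as dectin-1 still works normally in mannose. It would not locate the glycans or prove that any remainder is spontaneous. The precedent is a single engineered line, which is another reason to run the test.

The recommendation is also premature. Curves through means conceal overlap between doses, so a brighter line with a lower EC50 may transmit less information. She should calculate mutual information between dose and binned single-cell GFP, maximize it over dose probabilities, correct for sample size and compare the resulting capacities with and without extra adaptor.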